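A hairpin RNA built into the genome of the marine microbe Schizochytrium silences its target less well on the fourth day of culture than on the first. The lack of an enzyme that amplifies silencing may be responsible. The broader point is that a suppressor can remain present while its target recovers.

Consider a case from sleep research.

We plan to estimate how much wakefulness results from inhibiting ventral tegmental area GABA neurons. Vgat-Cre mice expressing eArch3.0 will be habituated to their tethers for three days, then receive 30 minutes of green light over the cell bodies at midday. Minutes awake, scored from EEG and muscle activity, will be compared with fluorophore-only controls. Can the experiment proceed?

The estimate depends on an effect staying level under unbroken treatment, which is just when effects tend to diminish. The illuminated pump is the suppressor here, and firing is the target that may recover. Mice could fall asleep with the laser on because inhibition has lapsed, and the neurons' contribution would be underestimated.

No shared mechanism is implied, and the timescale is far shorter: eArch3.0 inhibition of these cells can decline within a minute, for unknown reasons. Substitute eNpHR3.0, which can remain effective for 30 minutes, using about 10 mW through 200 µm fibers in both groups. Evidence from different laboratories is mixed, so begin with full-length optrode recordings. Compare lit and unlit firing within the same sleep or waking state, and proceed if suppression is about as deep at the end as at the start.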